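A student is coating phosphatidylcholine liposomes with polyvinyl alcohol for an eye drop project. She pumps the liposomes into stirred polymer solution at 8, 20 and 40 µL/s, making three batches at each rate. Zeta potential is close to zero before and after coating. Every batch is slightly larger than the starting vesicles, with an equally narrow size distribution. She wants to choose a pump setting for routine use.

**When can matching results across slow rates mislead?**

They can mislead when polymer and liposomes carry opposite charges. Early vesicles probably reverse charge and bind later arrivals, so every slow batch aggregates similarly. That calls for testing a quick injection into vigorously stirred excess polymer.

**Could that happen here?**

No. Polyvinyl alcohol is uncharged, and the vesicles stay near neutral, so oppositely charged populations never form.

**Which setting should she use?**

She can take the agreement at face value and use 40 µL/s for convenience, checking size and polydispersity as usual.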